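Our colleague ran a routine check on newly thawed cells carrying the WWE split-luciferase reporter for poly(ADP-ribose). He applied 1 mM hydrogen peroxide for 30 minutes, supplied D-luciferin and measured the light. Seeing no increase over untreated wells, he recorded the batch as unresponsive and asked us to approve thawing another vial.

The batch has not had a fair test. That much peroxide suppresses this reporter's light, so good cells would fail too. Expect increasing signal only from around 12.5 to 50 µM. He should repeat the same exposure at 25 µM or, since the limit may differ in his cells, across twofold dilutions from 200 to about 3 µM. Matched cells with the nonbinding R163A WWE mutation belong on that plate, with each line normalized to its own vehicle mean. If only the reporter brightens, he should keep the batch. Wherever both dim, the readout is compromised.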